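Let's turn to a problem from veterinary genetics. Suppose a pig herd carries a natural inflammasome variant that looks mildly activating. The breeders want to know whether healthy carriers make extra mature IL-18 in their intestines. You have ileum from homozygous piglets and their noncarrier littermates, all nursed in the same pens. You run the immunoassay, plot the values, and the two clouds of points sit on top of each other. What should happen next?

Rear both genotypes germ-free, and compare them alongside ordinarily reared piglets of matching age and sex. That means sterile caesarean delivery into isolators, with culture and 16S PCR to confirm sterility.

Why go to such trouble? Normal gut bacteria are themselves strong inducers of IL-18, and a weak variant can get lost in what they produce. Sharing a pen gives everybody the same background, but the background is still there. Take the bacteria away, and noncarrier IL-18 should sink toward the floor, while the variant may keep its own output going.

So you have four groups. Assay whole intestinal tissue from all of them together, per milligram of protein. Work out the gap between genotypes in the isolators, then subtract the gap in the pens. A result convincingly above zero supports masking. Run a blot too, since only more cleaved IL-18 shows more maturation.

I am extrapolating from slim evidence in mice, so check that your germ-free noncarriers really do drop. And keep those pen-reared groups, because some variants may need microbial signals to act at all.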